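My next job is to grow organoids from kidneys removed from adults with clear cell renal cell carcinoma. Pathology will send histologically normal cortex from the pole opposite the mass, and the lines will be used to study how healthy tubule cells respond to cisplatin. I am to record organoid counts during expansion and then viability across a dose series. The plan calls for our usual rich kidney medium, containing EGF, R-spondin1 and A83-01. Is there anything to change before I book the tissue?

Organoid yield from a kidney specimen depends on which cells the medium supports. Normal kidney organoids grow less when either R-spondin1 or A83-01 is absent, while the common adult renal carcinomas form organoids without them and nearly always need EGF. That is why, for a tumour line, I would keep EGF and drop the other two. They would add cost and risk encouraging normal cells carried along with the cancer.

My tissue, though, is normal cortex, and healthy tubule cells are what the experiment needs. The donors' diagnosis only explains why the kidneys are available. Removing those supplements would hold back the very cells I am trying to expand, so the usual medium is right.

Here is how I'll do the work.

1. I'll collect the cortex in its own labelled tube, keep it cold and record where in the kidney it came from.
2. I'll prepare our rich medium as written, with EGF, R-spondin1 and A83-01 at their usual concentrations.
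3. I'll mince and digest the tissue, including 10 µM Y-27632 during digestion and for the first week to help the dissociated cells survive.
4. I'll wash and count the cells, embed them in Matrigel at our standard density and add medium once the domes have set.
5. I'll feed every two or three days, log counts and appearance, and split as the domes fill. I'll freeze an early passage from each donor.
6. For the assay, I'll seed equal amounts at similar passage numbers, apply the cisplatin series to replicate wells and express viability relative to each donor's vehicle controls. All wells will get the same medium, so that differences between them reflect the dose.

Nothing in the plan needs changing. I'll book the tissue and order enough R-spondin1 and A83-01 for the whole expansion.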